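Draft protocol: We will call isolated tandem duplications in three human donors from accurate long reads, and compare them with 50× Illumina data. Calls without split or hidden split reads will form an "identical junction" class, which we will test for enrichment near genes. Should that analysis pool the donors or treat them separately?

Comments: Either analysis rests on a class defined by nondetection. Copying and reading a mixture can leave particular members nearly invisible. In reptile blood, PCR for the parasite Hepatozoon can favour a relative, so doubly infected animals get filed as singly infected.

Your class would be similarly mislabelled, pooled or not. Expect about three quarters to have distinguishable junctions that few correct reads cross, probably through poor sequencing. Reclassify within each donor first:

1. Assemble accurate alternative alleles with 2 kb flanks.
2. Score the fraction of read-length junction windows favouring a reference containing the duplication.
3. Count error-free Illumina reads across each junction.
4. Test only scores below 0.3 as "poorly distinguishable". Report scores of at least 0.5 with under five reads as probably poorly sequenced.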